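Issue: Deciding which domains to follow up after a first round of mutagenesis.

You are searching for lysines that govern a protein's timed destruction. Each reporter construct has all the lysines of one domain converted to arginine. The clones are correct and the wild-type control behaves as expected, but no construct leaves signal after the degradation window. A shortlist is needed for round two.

The customary rule is to subdivide only constructs that persist, which wrongly assumes that added mutations can never reverse stabilization. A heavily substituted domain may contain the right change and still be destroyed punctually.

Keep negative domains on the shortlist. Pick lysines with observed ubiquitination or, failing that, conserved and exposed ones. Assay them as single replacements and one small set. Check levels against wild type ahead of the window: reduced abundance undermines a negative, while unchanged abundance does not secure it. The prevalence of such interference is unknown, so rely on these smaller mutants to reveal it.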